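Network biologists compare disease genes with random genes to learn whether disease genes are unusually connected. But disease genes crowd into certain biological functions, which have unusual wiring of their own, so the comparison usually exaggerates.

Crop scientists estimate leaf water from reflected infrared light. A wheat leaf can read wetter from below than from above, though it has only one water content, probably because structure or composition also affects reflection. Both scores have a second contributor, and whichever group has more of it gets undeserved credit.

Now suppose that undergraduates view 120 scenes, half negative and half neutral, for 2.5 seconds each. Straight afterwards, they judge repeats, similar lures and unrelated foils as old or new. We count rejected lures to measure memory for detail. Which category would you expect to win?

Our count has two contributors as well. Noticing a change is the leaf's water, and failing to recall the original is its structure: both produce "new". The category whose originals come to mind less readily collects unearned successes. Analogy can't tell you which that is, but under these conditions, expect neutral scenes to lead and be credited with sharper memories.

So don't let one button cover both retrieval failure and change detection. Offer "old", "similar" and "new", with foils in each category. Score each person's categories as P(similar | lure) − P(similar | foil). On that index, expect the order to reverse, with negative scenes ahead.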